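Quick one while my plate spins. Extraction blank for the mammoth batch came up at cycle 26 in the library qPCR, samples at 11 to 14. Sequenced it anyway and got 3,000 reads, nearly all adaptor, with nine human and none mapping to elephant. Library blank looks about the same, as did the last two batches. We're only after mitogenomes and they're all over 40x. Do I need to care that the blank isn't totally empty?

No, that's a clean blank, and you can carry on with the mitogenomes. It came up 12 to 15 cycles after your samples, which means roughly 4,000 to 30,000 times fewer library molecules, and nearly all of those were adaptor. Adaptor dimers amplify in library qPCR, so even a perfect blank usually gives a signal.

Nine human reads are ordinary background. The matching library blank suggests that extraction added nothing noticeable, and the last two batches show this is your baseline. What would matter is mammoth carryover, and you have no sign of it. At over 40x, this background won't affect your consensus calls.

Log the counts for the methods, and look again if a future blank comes up several cycles earlier or has unique reads mapping to elephant.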